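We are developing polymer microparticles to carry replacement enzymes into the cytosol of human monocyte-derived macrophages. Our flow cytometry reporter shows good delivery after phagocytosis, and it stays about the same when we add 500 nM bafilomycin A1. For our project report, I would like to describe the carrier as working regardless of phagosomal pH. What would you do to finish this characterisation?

Hold that claim, because your carrier may respond to modest acidity that bafilomycin leaves behind. So far, only strong acidification looks unnecessary. Results vary among labs, so check your macrophages directly.

Attach pHrodo to the particles and see whether internalised ones brighten above their starting level despite the drug. Then compare delivery under vehicle, bafilomycin and continuous ammonium chloride, using the minimum that prevents brightening and confirming reporter function. Delivery despite verified neutralisation supports your description within detection limits. Loss with the base alone suggests mild acidity matters, although swelling or altered trafficking could also explain it.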